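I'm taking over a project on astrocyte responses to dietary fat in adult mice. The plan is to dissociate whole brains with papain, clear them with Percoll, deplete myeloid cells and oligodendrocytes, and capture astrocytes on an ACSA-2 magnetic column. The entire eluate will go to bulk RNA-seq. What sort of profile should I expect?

A column gives a yes-or-no answer about one marker, so enough label to stick is enough to count. Whenever other populations carry a little of a label, such a rule adds them to the target. It reminds me of Ki-67 scoring in dog mast cell tumours, where faintly stained inflammatory cells are counted as proliferating tumour by software that accepts any brown nucleus.

My faint positives would be weakly labelled material retained with the astrocytes. I expect astrocyte enrichment, but suspect some neuronal and vascular signal too. If diet changed the amount retained, I might report it as gene regulation.

In fluorescence sorts of adult brain, ACSA-2-intermediate events contribute both neuronal and endothelial RNA, even after viability, singlet, CD45, CD11b and O1 gating. The fragility of neurons doesn't prevent it. I don't know how much of this material a column holds, so I'll stain a pilot eluate and look for an intermediate population with its own scatter profile. I'll also compare the eluate, an ACSA-2-high sort and the starting suspension by qPCR for Snap25 and Pecam1. Both should be very low in the sort. If the eluate has clearly more, I'll sort high cells only for both diets.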